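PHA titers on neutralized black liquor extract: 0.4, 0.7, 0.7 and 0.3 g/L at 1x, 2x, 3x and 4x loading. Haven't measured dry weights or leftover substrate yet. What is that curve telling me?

Most likely you're short of carbon at 1x, and by 4x something in the extract is inhibiting the cells. Salt from neutralization, phenolics and small organic acids are the usual candidates. The plateau could be where those effects balance, or where oxygen or a nutrient runs short. Use 2x for now, since it gives the same titer as 3x from a third less feed.

Titer alone can't separate fewer cells from less PHA per cell, so measure dry weight and leftover substrate next. Include cell-free blanks at each loading, because precipitated lignin weighs in as biomass.

Low biomass with plenty of substrate left at 4x means inhibition. Try feeding the same total in 1x portions, and sample a day or two later in case it's just a longer lag. Good biomass with little PHA suggests the cells never became nitrogen limited, so check residual ammonium and reduce it if some remains. Similar biomass at 2x and 3x with unused substrate at 3x suggests another limit, so try a smaller fill volume first. Check final pH too, since consuming organic acid salts raises it.

If portion feeding doesn't help, bring a 2x culture to the conductivity of 4x with the salt your neutralization produces. A similar drop means you need to desalt, while no drop points toward the organics. If it is salt and you solvent-extract aromatics near pH 2, check the base used per mole of substrate, since other acids come along and each takes base. Extracting near pH 5.5 and back-extracting into water may lower that ratio, but check how much usable carbon you lose.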